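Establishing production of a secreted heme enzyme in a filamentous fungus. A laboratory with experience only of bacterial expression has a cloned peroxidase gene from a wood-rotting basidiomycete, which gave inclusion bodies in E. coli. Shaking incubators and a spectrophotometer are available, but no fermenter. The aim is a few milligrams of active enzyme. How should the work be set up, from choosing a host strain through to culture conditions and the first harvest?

Use a protease-deficient, pyrG-negative Aspergillus niger strain, such as MGG029 or AB1.13, and grow it in shake flasks. This species can secrete active basidiomycete manganese peroxidase, and a few milligrams from a few litres is a reasonable goal, although lignin peroxidases are much less cooperative. Request the strain and vector from an academic laboratory, allow about three months, and handle spores in a biosafety cabinet, away from bacterial work.

Clone an intron-free, preferably codon-optimized coding sequence between the glucoamylase (glaA) promoter and the trpC terminator, with pyrG for selection. Try both the native signal peptide and a glucoamylase carrier fusion with a KexB cleavage site. Make protoplasts from young mycelium with a cell wall lysing enzyme mix, transform using PEG and calcium chloride, and select on sorbitol-stabilized minimal medium without uridine. Purify 30 to 40 transformants through two rounds of single-spore streaking, since expression varies widely, and freeze spores in glycerol at minus 80 °C.

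Screen in minimal medium with 5% maltose, buffered near pH 6 with 100 mM MES to limit acid proteases. Add 100 to 500 mg/L hemin, freshly dissolved in dilute NaOH, and a few millimolar calcium chloride. Also add 5 g/L soy protein or 7.5 g/L skim milk, from 50 g/L stocks autoclaved for 15 minutes. These heme-free proteins can greatly raise manganese peroxidase titres, even in a protease-deficient host, while hemin alone may do nothing. Inoculate 50 mL in 250 mL flasks with a million spores per mL and shake at 200 rpm and 25 to 30 °C. Check pH and activity daily from days 2 to 6, using ABTS with 0.1 mM hydrogen peroxide, plus manganese if the enzyme requires it. Always include an empty-vector culture, because heme supplements give background activity.

Responses to supplements vary between strains and enzymes, so test the best transformant with protein, hemin, both and neither. Keep the protein only if the gain justifies the harder purification.

Scale that transformant by adding flasks, and harvest as activity peaks. Filter through Miracloth, centrifuge, concentrate by ultrafiltration in the cold, dialyse at pH 6 and purify by anion exchange, following activity and heme absorbance near 407 nm.

If yields are poor, try 5 g/L filter-sterilized hemoglobin, 25 °C and a starting pH of 4.5. The fallbacks are Pichia pastoris or refolding the existing inclusion bodies with hemin, calcium and oxidized glutathione, which works for several of these enzymes.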